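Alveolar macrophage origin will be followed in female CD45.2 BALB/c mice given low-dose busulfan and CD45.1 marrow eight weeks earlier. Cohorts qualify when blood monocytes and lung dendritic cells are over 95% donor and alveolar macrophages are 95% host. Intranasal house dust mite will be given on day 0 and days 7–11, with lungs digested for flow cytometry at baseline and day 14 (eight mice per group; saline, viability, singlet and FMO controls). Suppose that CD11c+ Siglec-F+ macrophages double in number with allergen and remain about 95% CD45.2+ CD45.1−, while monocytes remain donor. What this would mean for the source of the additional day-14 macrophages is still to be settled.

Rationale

The inference rests on how far the competing sources would move the donor fraction. A starting population of 100 macrophages contains about five donor cells. If another 100 came from circulating monocytes, the doubled population would be about half donor. Remaining at 95% host instead requires roughly 95 of the additional 100 to be host derived, a difference readily resolved with eight mice per group.

Busulfan acts beyond the marrow, and as an alkylating agent it could injure the lung or limit division of resident macrophages. Either effect would tend to favour replacement by donor cells, however, and so would not produce the supposed result. Surviving host marrow is also an implausible source, because monocytes are still donor at day 14 and the small host remainder would need an extraordinary recruitment advantage. Donor chimerism in lung dendritic cells shows that graft-derived precursors can reach the tissue.

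House dust mite also changes what falls within the gate. It recruits abundant eosinophils, which carry Siglec-F and can acquire CD11c. These short-lived cells come from the engrafted marrow, so substantial contamination would raise the donor fraction. Newly recruited macrophages may conversely be Siglec-F low and escape the gate, but that limits the conclusion to the gated population without explaining its doubling. Inflammation could alter recovery from digests, although a twofold gain through recovery alone is unlikely with identically processed saline controls.

The remaining question is what the host label identifies. CD45.2 marks any cell spared by conditioning, including some interstitial macrophages, so it establishes host origin without directly recording division. A contribution from those cells cannot be formally excluded, but alveolar macrophages are capable of self-renewal and are much the simpler source.

The result would therefore be read, with good confidence, as expansion of lung-resident host cells, most probably through local proliferation of existing alveolar macrophages, with little contribution from circulating monocytes to this population by day 14. The design supports that reading without additions.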